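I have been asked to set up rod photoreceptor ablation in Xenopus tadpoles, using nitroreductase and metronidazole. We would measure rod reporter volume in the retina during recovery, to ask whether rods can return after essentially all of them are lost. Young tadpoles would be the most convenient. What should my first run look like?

I shouldn't choose the age on convenience alone. In zebrafish acinar cells, ela3l-driven caspase-8 leaves roughly a twentieth at days 5–7 and virtually nothing at days 7–9. Whether waiting helps with tadpole rods is unproven, so I'll divide one clutch among early treatment, identical later treatment and vehicle. Once debris clears, I'll express each remnant as a fraction of age-matched control volume. I'll take the earliest window that removes essentially all rods. If both fall short, I'll try a later start alongside more drug or a longer exposure.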